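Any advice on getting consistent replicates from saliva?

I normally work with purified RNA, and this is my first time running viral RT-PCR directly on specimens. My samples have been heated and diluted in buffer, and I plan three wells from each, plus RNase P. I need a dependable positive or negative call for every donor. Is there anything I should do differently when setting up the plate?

Best answer: Unextracted saliva contains particles that can interfere with amplification, so a freshly mixed aliquot may give a later Ct or a false negative. Give your buffered tubes at least five undisturbed minutes, then fill all three wells from the liquid above the sediment, without pipetting up and down.

Not every lab sees an improvement. Check yours by running several donors' negative saliva, spiked with inactivated virus, both shaken and settled. Also, good RNase P doesn't prove a negative, because some settled specimens still lose viral signal. Extract RNA when in doubt.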